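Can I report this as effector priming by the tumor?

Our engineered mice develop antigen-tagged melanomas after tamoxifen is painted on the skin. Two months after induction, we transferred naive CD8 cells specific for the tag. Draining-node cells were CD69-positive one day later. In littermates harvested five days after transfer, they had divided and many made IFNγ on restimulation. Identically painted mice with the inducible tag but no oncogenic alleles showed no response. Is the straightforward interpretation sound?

Yes. Good IFNγ production is suspect when T cells are transferred just after a tumor injection, since dying inoculum probably boosts priming beyond what established nodules achieve. Your melanomas arose in place, so there was no inoculum.

Report the frequency and number of IFNγ-positive donor cells per mouse against your controls, and conclude that these tumors support effector priming at this stage. Results are mixed across labs and models, so repeat the measurement before extending that claim to another antigen or tumor age.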